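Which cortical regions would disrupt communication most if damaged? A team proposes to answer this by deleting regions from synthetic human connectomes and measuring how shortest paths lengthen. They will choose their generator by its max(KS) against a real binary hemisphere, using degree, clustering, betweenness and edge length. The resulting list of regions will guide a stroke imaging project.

Tractography yields a matrix A, with A(i,j) = 1 when regions i and j connect. Summing row i gives its degree, k(i). The effect of deleting that region depends on which edges it holds.

KS instead uses F(x), the fraction of values no greater than x. Shuffling degrees among regions leaves F unchanged, so matching it cannot locate hubs. Indeed, well-scoring human models can misplace hubs and lose most long within-hemisphere edges. A lesion ranking would then describe the wrong anatomy.

The test must therefore retain the indices. For each of 100 generated networks B, matched in nodes and edge count, compute the Spearman correlation of its degrees with k. For edge sets below 30, at 30–90 and above 90 mm, compute:

Recovery = |A ∩ B| / |A|

False fraction = 1 − |A ∩ B| / |B|

These need reference points. Fit distance-only and random-similarity models, the latter from 20 random maps neighbor-averaged five times. Also compare max(KS), Jaccard overlap and degree correlation with those between real people at matched parcellation and density.

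Unless a generator's placement approaches that human agreement, run the deletions on the empirical networks.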